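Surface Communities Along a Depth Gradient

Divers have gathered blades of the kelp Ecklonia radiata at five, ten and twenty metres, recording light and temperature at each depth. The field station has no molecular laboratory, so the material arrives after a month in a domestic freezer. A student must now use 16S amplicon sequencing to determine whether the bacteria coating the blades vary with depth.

Even frozen blades can yield fewer chloroplast reads when washed, because swabbing breaks host cells. Tissue is shaken for two hours (180 rpm, 25 °C) in sterile phosphate-buffered saline containing 1% BFR Peroxyvir, a detergent–enzyme mixture. Debris is removed at 300 × g for 15 minutes, and suspended bacteria are then pelleted cold at 10,000 × g for 10 minutes. Bead-beating soil kits may increase chloroplast carryover, so choose a bead-free kit, valuing inhibitor removal above yield for kelp. Species differ, so confirm the advantage on triplicate pieces.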